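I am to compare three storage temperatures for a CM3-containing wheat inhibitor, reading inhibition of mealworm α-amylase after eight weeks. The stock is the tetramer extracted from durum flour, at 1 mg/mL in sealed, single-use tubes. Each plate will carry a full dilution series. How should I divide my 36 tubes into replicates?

Repeated thawing is no concern, since each tube is opened once. What gives me pause is that the assay follows from the protein's name. A subunit made alone in foreign cells can lack its family's activity, and then no number of replicates will reveal a decline. Recombinant CM3 from human cells or Pichia can inhibit neither amylase nor trypsin, possibly because of missing partners or altered processing. For the human-cell form, I would turn to α-glucosidase.

But that problem needs a recombinant protein, and mine was assembled by wheat, partners included. Amylase is the right target. I will read nine tubes at the start and nine per temperature at eight weeks, spread conditions across plates, and report 100 × IC50(fresh) / IC50(stored), counting tubes as the replicates.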